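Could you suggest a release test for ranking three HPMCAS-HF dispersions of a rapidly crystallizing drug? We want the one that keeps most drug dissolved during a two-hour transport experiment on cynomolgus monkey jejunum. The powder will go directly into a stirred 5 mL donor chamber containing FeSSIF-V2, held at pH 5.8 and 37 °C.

Ranking at one setting can mislead when candidates will be used at another, much as a bacterial mutant can seem unprotected by indole when tested only at its parent's dose. With HPMCAS-HF, good release at pH 5.8 can mask poor release and crystallization at 5.0–5.5. Fed monkeys reportedly reach those values, which probably explains why exposure can be low and late.

That requires the powder to meet a more acidic fluid, and your chamber stays at 5.8. Use ordinary FeSSIF-V2 at that pH and 37 °C, with the chamber's powder-to-volume ratio. Run triplicates for two hours, and choose the dispersion with the largest area under its dissolved concentration curve.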